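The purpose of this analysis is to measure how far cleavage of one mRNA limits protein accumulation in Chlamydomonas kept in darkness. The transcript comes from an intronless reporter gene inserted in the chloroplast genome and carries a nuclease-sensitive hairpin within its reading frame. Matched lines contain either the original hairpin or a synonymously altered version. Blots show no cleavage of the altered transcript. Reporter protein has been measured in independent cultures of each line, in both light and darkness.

We will estimate the effect directly from the synonymous allele. In nuclear genes, such edits can introduce a splice acceptor that pairs with an upstream donor, opening another decay route and shrinking the apparent rescue. This reporter is transcribed in the chloroplast, which has no spliceosome, so deletion and donor controls for that problem are unnecessary. We will calculate each culture's dark-to-light protein ratio, divide the altered line's mean by the original line's mean, and report this fold rescue with a confidence interval.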